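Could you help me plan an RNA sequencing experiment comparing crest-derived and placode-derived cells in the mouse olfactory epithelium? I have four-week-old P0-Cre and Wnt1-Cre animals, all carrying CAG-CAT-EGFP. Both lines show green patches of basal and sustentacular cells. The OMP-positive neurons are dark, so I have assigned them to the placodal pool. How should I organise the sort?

Most people would gate on GFP, but that could misassign neurons. CAG-CAT-EGFP can leave them dark beside labelled neighbours with either driver, whereas P0-Cre with ROSA26-lacZ labels a subset. Laboratories differ here, so check your colony before sorting.

Cross both drivers to ROSA26-lacZ and co-stain for β-galactosidase and OMP. For each reporter, confirm that germline recombination labels nearly all neurons at four weeks, and that Cre acting when your drivers do recombines it efficiently. Until both checks pass, record dark neurons as being of unknown origin.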